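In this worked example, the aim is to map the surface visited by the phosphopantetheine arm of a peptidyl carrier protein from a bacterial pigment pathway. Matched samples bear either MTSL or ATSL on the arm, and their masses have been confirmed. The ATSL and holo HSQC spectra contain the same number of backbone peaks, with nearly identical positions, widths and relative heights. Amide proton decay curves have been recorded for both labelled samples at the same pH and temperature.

The first decision is whether ATSL provides a sound baseline. On a mobile arm, a small change of cargo sometimes produces two restricted, slowly interconverting states. Amides near the label then give two peaks each, and using either one exaggerates intensity ratios and distances. A correct mass cannot exclude this behaviour, and the remedy is to use the MTSL sample after ascorbate reduction.

Here, however, the ATSL spectrum reproduces the holo spectrum peak for peak. No signal has been divided between states, so the existing reference is suitable and the ordinary analysis applies.

Fit each decay to I(t) = I₀exp(−R₂t), and subtract the ATSL rate from the MTSL rate to obtain Γ₂ for every residue. Plot these values on the structure. Where MTSL erases a peak entirely, record only a transient approach within roughly 10 Å. Interpret broadening within about 12 Å of the attachment serine cautiously, since free swinging alone can produce it. Enhanced patches farther away are better evidence of the surfaces that the arm favours.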